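Can a result repeat well and still be insecure? Neuroscientists ask which layer of an artificial network best matches a brain region's response to sounds. New listeners give the same answer, yet another scoring method, which weights the network's features differently, picks another layer.

Ecologists infer how plankton feed by matching seawater RNA to reference species. A seasonal switch can vanish with a different database, probably because missing references resemble silent genes. Resampling the reads won't reveal this. In both fields, every repeat inherits one early choice.

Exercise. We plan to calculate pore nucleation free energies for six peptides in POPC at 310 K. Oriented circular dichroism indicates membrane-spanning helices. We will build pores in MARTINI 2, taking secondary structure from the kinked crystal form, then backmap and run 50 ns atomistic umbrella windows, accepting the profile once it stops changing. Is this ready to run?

Solution. Not yet. The acceptance test operates entirely within one preparation, so it cannot detect errors that the preparation supplies. The secondary-structure assignment corresponds to the scoring method or database, and additional sampling to the extra listeners or reads.

Copying the kink removes helical restraints, and peptides can enter the pore folded into a U. They can take microseconds to straighten, so they survive backmapping and support the pore poorly. The profile may look converged while lying tens of kJ/mol too high.

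Here, unlike in those examples, experiment favours one choice. Assign every residue as helical, since the atomistic peptide can still bend. Other labs' results are mixed, so count spanning and U-shaped peptides before and after backmapping and, if affordable, run the hinged version too, reporting it separately.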